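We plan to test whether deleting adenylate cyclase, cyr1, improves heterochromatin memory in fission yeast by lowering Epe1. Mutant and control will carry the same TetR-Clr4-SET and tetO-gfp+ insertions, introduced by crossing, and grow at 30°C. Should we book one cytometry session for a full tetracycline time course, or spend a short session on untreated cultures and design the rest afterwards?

Best answer: People usually worry about position effects, but your strains share their insertions.

I'd look at when the mutation acts. It is present while silencing is being built, as well as while it decays. Whenever a perturbation precedes the start of a persistence test, the groups may have different amounts to lose. If cyr1Δ starts poorly silenced, it could finish with few dark cells, and you would wrongly blame its memory.

For cyr1Δ that is only a suspicion, but its upstream receptor gives grounds for it. Both git3Δ and low glucose weaken this reporter's silencing before tetracycline, although they increase spreading at a native boundary. Nobody knows why, and the evidence is limited, but lowering Epe1 this way doesn't reproduce epe1Δ.

So take the short session. Set the off gate at the 99th percentile of GFP-negative cells, and overlay the whole mutant distribution on silenced wild-type and unsilenced controls. If it matches wild type, run the release and compare final over initial off fractions, by doublings as well as hours. If it is shifted, report an initial silencing defect and leave inheritance open, because division cannot equalise the starting chromatin.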